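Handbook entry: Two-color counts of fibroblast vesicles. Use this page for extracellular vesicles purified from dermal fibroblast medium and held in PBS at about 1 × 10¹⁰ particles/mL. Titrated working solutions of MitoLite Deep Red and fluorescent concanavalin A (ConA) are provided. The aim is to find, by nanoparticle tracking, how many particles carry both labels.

MitoLite will share a tube with ConA, which can nearly erase its signal if they are added together, despite their different targets.

1. Incubate 10 µL of vesicles with 1 µL of MitoLite in darkness at room temperature, so it labels first. Try one hour; the optimum is unknown.
2. Add 1 µL of ConA, without washing, for another hour to label glycans.
3. Dilute to 1 mL with PBS for counting.
4. Compare each channel's fluorescent-to-scatter ratio with its matched single stain, because some interference can persist.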